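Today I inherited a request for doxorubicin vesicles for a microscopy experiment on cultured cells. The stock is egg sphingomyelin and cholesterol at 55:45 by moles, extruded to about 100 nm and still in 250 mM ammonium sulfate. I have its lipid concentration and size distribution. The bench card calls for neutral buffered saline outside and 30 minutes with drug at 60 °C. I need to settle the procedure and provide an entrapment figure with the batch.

Whether to heat depends on what the membrane is made of. Span 60/cholesterol/Solutol niosomes are permeable to doxorubicin at room temperature and seem to lose their gradient on warming, so for those I would skip the bath and use pH 9 Tris. This stock is sphingomyelin and cholesterol, a tightly packed phospholipid bilayer. It retains a gradient well and admits the drug slowly when cool. The card is right, and I will follow it.

1. I will pass the stock through a desalting column equilibrated in HEPES-buffered saline, pH 7.4, shortly before use. Removing the external ammonium sulfate establishes the gradient.
2. I will measure lipid again, since the column dilutes it, and measure out doxorubicin in saline at one tenth of the lipid mass.
3. I will warm the vesicles to 60 °C, mix in the drug and hold the tube there for 30 minutes under foil.
4. After cooling it to room temperature, I will set aside an aliquot of the complete mixture.
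5. The rest will go through a fresh column to remove free drug. Liposomes this small pellet poorly in a bench centrifuge, so the column is the practical choice.
6. I will dissolve the reserved aliquot and a sample of purified vesicles in acidified isopropanol, check that both are clear, and read them near 480 nm against standards in that solvent. I will also assay lipid in both fractions.
7. I will divide the purified drug-to-lipid ratio by the starting ratio and multiply by 100 to obtain percent entrapment.
8. Finally, I will recheck particle size and store the batch in the dark at 4 °C.

I expect most of the drug to be inside. The microscopy group will receive the vesicles with their measured drug concentration, size and entrapment, and the card needs no amendment.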